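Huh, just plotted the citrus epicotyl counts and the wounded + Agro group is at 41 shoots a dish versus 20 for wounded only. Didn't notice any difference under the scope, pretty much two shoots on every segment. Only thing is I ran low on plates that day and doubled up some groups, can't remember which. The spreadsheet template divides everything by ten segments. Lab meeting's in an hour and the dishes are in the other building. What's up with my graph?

You almost certainly put twenty segments in each Agro dish, and the template still assumes ten. Forty-one shoots over twenty segments is 2.05 each, and twenty over ten is 2.0, which is just what you saw under the scope. A real doubling would have meant about four shoots on every segment, which you'd have noticed.

Here's what I'd do with the hour.

1. Ask someone in the other building to photograph the dishes from both groups with the labels showing, or check any photos on your phone. Counting the segments settles it.
2. Failing that, look at your notebook and raw counts. If you cut equal numbers per treatment and the Agro group has half as many dishes, that's the one you doubled.
3. Add a column for actual segments per dish and replot as shoots per segment, with each dish as one point. Check every group, since you doubled up more than one.

If you can't confirm it in time, leave the graph out and say, "Both groups looked like about two shoots per segment. Some dishes held extra segments, so I'm confirming those numbers before comparing them."

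Should the dishes turn out to hold ten after all, recount the shoots and check whether two dishes were entered in one row. Next time, write the segment count on each dish as you plate.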